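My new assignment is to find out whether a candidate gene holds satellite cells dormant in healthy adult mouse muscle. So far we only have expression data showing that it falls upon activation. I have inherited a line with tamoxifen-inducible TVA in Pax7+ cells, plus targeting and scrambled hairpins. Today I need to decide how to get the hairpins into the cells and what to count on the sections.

Labeled cells on a section record what happened after infection. A satellite cell that rests stays single and Pax7+, one that activates gains MyoD, and one that fuses passes its label to a fiber. Injuring the muscle to help infection would push cells along that path regardless of my gene.

I needn't abandon RCAS just because it prefers dividing cells, since repeated systemic doses can label enough cells in undamaged muscle. I will wait three days after tamoxifen, then inject concentrated mCherry/shRNA RCAS into the tail vein three days running. Three weeks after the last dose, I will harvest and fix immediately.

For each mouse, I will score Pax7 and MyoD in red single cells and divide red fibers by red single cells. Scrambled controls should exceed 95% Pax7+ and stay under 5% MyoD+. Higher MyoD and a higher ratio would indicate lost quiescence, though only among labeled cells.

The evidence is thin and other labs' experience is mixed. My pilot will therefore measure the labeled share of Pax7+ cells, with TVA-negative mice for background and EdU during dosing to detect bias toward dividing cells.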